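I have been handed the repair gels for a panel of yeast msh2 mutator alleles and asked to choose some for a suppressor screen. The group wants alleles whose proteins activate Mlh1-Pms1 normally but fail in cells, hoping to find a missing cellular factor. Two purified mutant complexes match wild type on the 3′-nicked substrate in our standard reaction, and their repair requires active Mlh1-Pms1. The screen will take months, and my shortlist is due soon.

My shortlist depends on activation really being normal, and one buffer cannot tell me that. If these reactions were near 100 mM KCl, a poor activator could have repaired fully while still needing the endonuclease. We might spend months seeking a factor to explain an ordinary activation defect.

I'll recover total KCl from the pipetting sheets, summing concentration times volume for everything, protein stocks included, and dividing by reaction volume. Then I'll request repair and direct nicking for both candidates beside wild type, with each assay balanced to 100 and 140 mM. There is little evidence behind 140 as a cutoff, so I'll check that wild type holds up and come down if necessary.

I need (mutant − background)/(wild type − background) for every condition, from three experiments at minimum. Any candidate whose ratio slips with added salt leaves my list. One that stays near wild type remains, provisionally. It could still lack something these reactions can do without, such as sliding clamp formation, and I'd check that before invoking a new factor.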